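An immunologist would naturally assume that tissue can be digested first and its T cells stimulated afterwards. With mouse dura, the brain's outer membrane, that order reportedly leaves fewer survivors, possibly because digestion makes stimulation harder to bear.

Someone putting a gene into primary vessel cells would likewise expect more DNA to give more protein. It helps inconsistently, probably because foreign DNA provokes a defence that suppresses the gene. Each procedure seems to depress the performance it was meant to reveal.

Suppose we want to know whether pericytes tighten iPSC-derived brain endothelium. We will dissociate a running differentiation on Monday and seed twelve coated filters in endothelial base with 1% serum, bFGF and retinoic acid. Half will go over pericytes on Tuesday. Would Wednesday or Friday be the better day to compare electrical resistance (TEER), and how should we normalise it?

Here too, performance is judged soon after a disturbance.

| Case | Disturbance | What reads low |
|---|---|---|
| Dura | Digestion | Survival |
| Vessel cells | Foreign DNA | Expression |
| Filters | Replating | Monoculture TEER |

The filters add a complication that the analogy cannot predict. Replating in this medium can halve TEER, but pericytes repair the loss, so only the control stays low. Either day could show false barrier induction, and Friday may exaggerate it as the control declines.

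Dissociation cannot be postponed as it can for dura, so protect the cells through it. Fresh cells, like thawed ones, should receive 10 µM Y-27632, a ROCK inhibitor, for their first 24 hours. Replace the medium in both compartments on Tuesday before introducing pericytes. Then measure every day for a week, reporting absolute peaks alongside curves normalised to each differentiation's monoculture peak.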